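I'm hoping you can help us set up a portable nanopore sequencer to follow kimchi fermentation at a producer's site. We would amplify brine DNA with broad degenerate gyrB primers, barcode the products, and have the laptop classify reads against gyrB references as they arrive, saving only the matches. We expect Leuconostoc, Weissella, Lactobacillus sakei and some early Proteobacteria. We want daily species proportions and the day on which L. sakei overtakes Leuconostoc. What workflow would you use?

Change the rule that saves only gyrB matches. In Firmicutes, broad degenerate primers also amplify the closely related gene parE. This happens in the PCR, so it will affect a nanopore run too. With F64/R353 on meat and fish bacteria, parE accounts for most Leuconostocaceae reads and roughly a third of L. sakei reads. If your primers and brines behave similarly, the filter will cut Leuconostoc far harder than L. sakei and bring the apparent crossover forward.

1. Save every read that passes quality control. Classify against both gyrB and parE, with each reference labelled by gene and species. A big unassigned block under your original library would be a warning that you were losing parE.

2. For each species, calculate parE / (gyrB + parE). Expect a fairly steady value from day to day, but large differences between species. If all values are negligible, you can stay with gyrB.

3. Otherwise, calculate each day's abundance as (species gyrB + species parE) / (all gyrB + all parE). Do not halve the count when a species gives both products. The Proteobacteria should have only gyrB to contribute.

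4. Put a mock community containing known amounts of your main species through the same PCR and sequencing. Compare both the pooled and the gyrB-only proportions with its composition, as pooling is a reasonable default that won't necessarily be the more accurate one.

5. Examine each species separately. Leuconostoc can come out severalfold low even with parE included. If it does in your mock, treat its abundance as unreliable and date the crossover with species-specific qPCR.

6. Repeat the share calculation and mock comparison if you alter the primers or cycling conditions, or move to another ferment.

Load the two-gene library before the first run, and plot the succession from pooled counts unless they fit your mock worse than gyrB alone.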